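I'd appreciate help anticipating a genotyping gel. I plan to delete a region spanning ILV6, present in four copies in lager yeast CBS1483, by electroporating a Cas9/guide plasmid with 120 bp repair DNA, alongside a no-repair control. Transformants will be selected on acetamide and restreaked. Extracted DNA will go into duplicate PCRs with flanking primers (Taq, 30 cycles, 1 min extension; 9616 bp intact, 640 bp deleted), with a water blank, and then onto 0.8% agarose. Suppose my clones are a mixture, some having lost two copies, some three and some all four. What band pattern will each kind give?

I'll start with what this PCR can finish. Taq manages roughly 1 kb per minute, perhaps a few times that at best. A one-minute extension comfortably covers 640 bp, whereas 9616 bp would need around ten minutes and is difficult for ordinary Taq even then. Intact copies will therefore give no visible product, and the two-band pattern I'd otherwise expect from a partial deletion won't appear.

Could brightness reveal how many copies are gone? Two, three and four deleted copies supply template in a ratio of 2:3:4, a spread of just one PCR cycle. Roughly 10 ng of DNA from this yeast holds a few hundred thousand genomes. Thirty doublings would multiply that a billionfold, demanding more product than the primers can supply, so the reaction should reach or approach its plateau. Any remaining brightness difference would be comparable to the variation between DNA extractions.

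I also wonder whether leftover repair DNA could produce a false band. At 120 bp, it shouldn't contain the primer sites for a 640 bp product, and restreaking dilutes it anyway, so I can dismiss that.

I therefore expect all three kinds of clone to give the same single 640 bp band, at similar intensity. The water blank should be empty, and so should the parent or any no-repair survivors that retain the intact locus. The band shows only that at least one copy was deleted. To find complete knockouts, I'd add a PCR for a roughly 300 to 500 bp product inside the deleted region, using primers that match all four copies and the parent as a positive control. Complete knockouts will give the 640 bp band without the internal product, while partial ones will give both. Distinguishing two lost copies from three needs qPCR, digital PCR or sequencing depth.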